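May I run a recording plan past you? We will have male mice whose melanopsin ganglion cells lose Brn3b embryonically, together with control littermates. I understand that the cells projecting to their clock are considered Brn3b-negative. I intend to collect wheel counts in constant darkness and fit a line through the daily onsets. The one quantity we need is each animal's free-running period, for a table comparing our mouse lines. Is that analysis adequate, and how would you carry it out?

A hasty report might turn an ordinary period into a claim that circadian function is untouched, and that would be wrong for these mice. Their clock-projecting M1 cells shrink despite being called negative, and males entrain less robustly at 100 lux. Anyone asking whether that pathway is spared needs to examine those cells and the quality of entrainment. Your table asks only for period, however, and simple scoring measures it properly. Your plan is adequate.

1. House age-matched knockouts and littermates individually with identical wheels. Mix the genotypes across shelves in light-tight cabinets, and check that every wheel registers its turns.

2. Keep them under a 12:12 cycle for about two weeks, so that they learn to use the wheels and share the same lighting history.

3. Leave the lights off after the last scheduled dusk and record for another two weeks. Carry out welfare checks with infrared viewers at irregular times to avoid providing a daily cue.

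4. Plot an actogram for each mouse. Set aside the first two or three days of darkness while the rhythm settles, using the same window for every animal.

5. With genotypes concealed, mark the beginning of each cycle's main running bout by one consistent rule. Omit days affected by a jammed wheel or a recording failure.

6. Regress onset time in hours on cycle number, unwrapping times that cross midnight. The period is 24 hours plus the slope, so onsets that come progressively earlier give a value below 24.

7. Overlay each fitted line on its actogram to make sure that it follows the main bout, and correct any misplaced marks.

8. Calculate the mean and confidence interval for each genotype, using one value per mouse, and enter them in your table as free-running period in constant darkness.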